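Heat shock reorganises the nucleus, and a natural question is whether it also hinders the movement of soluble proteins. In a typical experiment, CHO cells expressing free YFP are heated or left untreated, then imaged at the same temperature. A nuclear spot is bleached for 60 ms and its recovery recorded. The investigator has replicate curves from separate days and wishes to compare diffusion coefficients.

Recovery curves arise as unbleached molecules replace bleached ones. Sluggish molecules, if present, bleach most heavily, so even a few percent can make a one-component fit report slower diffusion when the majority's coefficient is unchanged. Their existence remains contested between laboratories and must be checked in your cells.

Begin by fitting heated and control curves with one diffusing species, simulating the actual bleach length and imaging delay. Inspect the averaged early residuals. Introduce a slow species only where it corrects a discrepancy seen across days, and then report its fraction and the fast coefficient as separate comparisons.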